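Electrode grids are meant to measure how fast waves cross the brain. I've been reading that wide spacing makes convoluted waves seem quicker, probably because differently directed delays cancel when averaged. A condition can top the speed ranking just by having more fine structure.

Calcium imaging has a related weakness. In hippocampal slices, cells that have switched on Fos brighten less per spike, and nobody knows why. Their neighbours probably get an unearned advantage in comparisons of firing. So identical processing isn't fair when groups differ in another trait that moves the number.

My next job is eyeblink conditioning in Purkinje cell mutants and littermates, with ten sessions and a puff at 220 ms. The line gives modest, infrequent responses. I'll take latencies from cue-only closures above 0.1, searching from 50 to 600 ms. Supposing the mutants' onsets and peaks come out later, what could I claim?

My counterpart to wave complexity or brightness per spike is how well each mouse learns, though it acts by a different route. Little random lid movements exceed 0.1, and with fewer real responses to dilute them, they pull the mutants' means harder toward 325 ms. I could be blaming a perfectly good clock.

Weak learning can thus mimic both delays, so trial amplitude goes into my primary onset and peak models, without centering by mouse or group. I'll inspect amplitude against latency for overlap, then refit without amplitude, and again with a stricter threshold chosen blind to genotype. I'll claim a timing deficit only if it holds among large responses of comparable size.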